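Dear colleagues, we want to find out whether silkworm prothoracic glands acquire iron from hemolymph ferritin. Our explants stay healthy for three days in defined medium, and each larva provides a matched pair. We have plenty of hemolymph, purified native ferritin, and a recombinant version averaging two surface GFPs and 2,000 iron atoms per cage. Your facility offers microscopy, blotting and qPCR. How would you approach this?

Explant survival is usually our first concern, but three healthy days should be ample.

The choice turns on how concentrated the shipment is. Cells served by a high-capacity carrier need very few copies, so a reporter attached to it can stay below detection while the cargo does its work. An exposed reporter can also cover a surface needed for recognition.

Your recombinant offers one GFP per thousand iron atoms, whereas singly tagged transferrin offers one for every atom or two. In Drosophila, tagged ferritin can be invisible by microscopy and blotting in glands that seem to use ferritin iron, possibly for either reason. We can't say that silkworms behave alike, but a dark gland would give you no grounds to reject ferritin.

We would ask whether native ferritin restores an iron-deprived gland. Try a short chelator treatment followed by washout, and confirm with an endocytic tracer that trafficking still works. Alas transcript, which rises with heme scarcity in fly glands, is a candidate readout, but check that it rises in yours and falls with a known iron source.

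Then give one gland of each pair loaded ferritin for a day or two, and its partner medium alone. In further pairs, test iron-free ferritin, heat-denatured ferritin and an equal amount of iron as ferric ammonium citrate. Check that the preparation contains no transferrin, and test whether hemolymph still rescues after transferrin depletion. If ferritin is a source, that hemolymph should remain active, and intact loaded cages should outperform the other purified treatments.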